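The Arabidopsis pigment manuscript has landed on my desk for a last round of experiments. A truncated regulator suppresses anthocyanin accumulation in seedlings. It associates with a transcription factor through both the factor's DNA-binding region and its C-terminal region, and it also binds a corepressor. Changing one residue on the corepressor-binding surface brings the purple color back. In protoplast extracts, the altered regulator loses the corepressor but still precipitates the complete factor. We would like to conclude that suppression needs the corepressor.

With two places to hold the factor, the regulator could let go of one and still precipitate it. I therefore do not yet know that the corepressor is the only thing we removed.

The deciding experiment uses three forms of the factor: the complete protein and a deletion of each binding region. I will express each with the unaltered or altered regulator, confirm comparable protein levels, and repeat the precipitation. A deletion that comes down with the unaltered regulator alone reveals that our change damaged binding to the region still present. The regulator must have exactly the boundaries it had in the seedlings, because selectivity need not carry over between fragments.

Next I want to know which contact suppression uses. If one survives the residue change, I will disable that one in the unaltered regulator and score pigment. Continued suppression would mean that our reassuring band came from a dispensable contact. It would not show that the corepressor is responsible, since the other contact is still available.

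Then I will make shorter regulators and measure factor binding, corepressor binding and pigment for each. Suppression without corepressor binding would count against our model. Some may bind the factor and do nothing, so I cannot infer function from a band.

Finally, I will compare matched lines carrying the complete factor or one lacking the suspect region, to see whether sensitivity disappears. This works only if the deletion still supports measurable pigment, which removing the DNA-binding region probably would not. An unrelated gene controlled by the same corepressor will serve as a check for general disruption.

If both contacts hold separately, our conclusion is supported. If one fails, I will write that suppression may require the corepressor, that contact, or both. Either way, the extracts show association without establishing its strength or directness, and shorter regulators may act differently from ours.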